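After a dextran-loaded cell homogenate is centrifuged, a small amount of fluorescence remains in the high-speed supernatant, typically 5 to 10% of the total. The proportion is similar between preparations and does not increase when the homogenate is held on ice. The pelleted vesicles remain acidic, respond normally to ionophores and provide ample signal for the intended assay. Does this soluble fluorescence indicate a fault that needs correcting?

No, a soluble fraction of 5 to 10% is normal. Homogenisation inevitably breaks a few vesicles, and a little extracellular dextran may carry through the cell washes. Its consistency and stability on ice, together with acidic, responsive vesicles, argue against continuing leakage.

Discard the supernatant, resuspend the pellet gently in fresh isotonic buffer and carry on with the assay. Extra washes would probably cost you more vesicles than the lower background is worth.

Keep noting the percentage as a quick check on each preparation. It would only need attention if it climbed well above your usual range, rose during storage or came with a weaker ionophore response.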